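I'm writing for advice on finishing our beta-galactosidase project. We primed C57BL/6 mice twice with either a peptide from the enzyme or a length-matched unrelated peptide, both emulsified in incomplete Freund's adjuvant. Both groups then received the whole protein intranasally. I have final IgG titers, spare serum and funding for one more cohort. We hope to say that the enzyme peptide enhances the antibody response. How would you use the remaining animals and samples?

Spend the cohort on a repeat that includes priming with peptide-free emulsion. Your claim depends on that group. Unrelated peptides can reduce subsequent titers to roughly a third, even when they share no homology with the antigen and raise no detectable response after priming. For now, describe any gap only as a difference between groups.

First, assign mice concurrently to enzyme peptide, unrelated peptide, emulsion only and buffer. Buffer shows what the adjuvant does by itself. Include another unrelated peptide if funds permit, and keep the protein course the same throughout.

Second, calculate group size as about 16s²/d² for 80% power, taking s from the within-group standard deviation of your existing log10 titers. Set d to the log difference you care about, such as 0.3 for twofold, and add animals to cover multiple comparisons.

Third, fit an ANOVA to the new log titers. With means T for enzyme peptide, C for unrelated peptide and A for emulsion, the gap splits as T − C = (T − A) + (A − C). Give each contrast a Tukey interval, and raise ten to each difference for its fold change.

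Fourth, write "enhances" only if the intervals put T above both A and C. If T and A agree closely and C is lower, write that the control suppressed the response. Imprecise estimates leave the question open.

Fifth, measure responses to the unrelated peptide at the final bleed, and compare enzyme-specific cytokines between that group and the emulsion group. You can test your spare serum now, although a negative result would not clear the control.

Finally, measure binding to the priming peptide and its overlapping neighbors, which can increase without any change in whole-protein titer. Mechanistic work should follow only after you have identified the group that changed.

The evidence for suppression is slender, and your control may be harmless. You therefore cannot rescue the old comparison by dividing by three.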